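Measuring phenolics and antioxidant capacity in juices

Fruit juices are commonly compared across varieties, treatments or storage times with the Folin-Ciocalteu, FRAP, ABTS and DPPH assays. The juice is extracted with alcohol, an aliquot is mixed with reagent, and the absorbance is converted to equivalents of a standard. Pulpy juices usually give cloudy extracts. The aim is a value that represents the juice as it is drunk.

The stage at which solids are removed can matter more than the means of removing them. They interfere with the optical reading, but during the reaction they probably supply compounds that extraction left behind. Early removal, whether by membrane or fast centrifugation, can lower Folin values by roughly a fifth to a third. DPPH may be much less affected.

The working rule is to react, then filter, then read. Resuspend the extract whenever it is sampled, and allow the complete reaction to take place in the cloudy mixture. Filter through 0.22 μm Nylon 66 immediately before measurement, spacing the tubes so that all react equally long. Standards and reagent blanks follow the same route, and an unfiltered reacted standard shows whether the membrane takes up colour.

These losses are not well established across juices. Estimate them on divided extracts as 100 × (1 − result clarified before / result clarified after). Prior clarification remains appropriate when this percentage is negligible or only dissolved compounds are of interest, and HPLC always requires it.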